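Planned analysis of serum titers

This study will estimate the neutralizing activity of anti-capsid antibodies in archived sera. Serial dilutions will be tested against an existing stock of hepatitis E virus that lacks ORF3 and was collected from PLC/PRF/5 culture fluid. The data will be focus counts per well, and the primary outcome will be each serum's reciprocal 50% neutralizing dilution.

Only titers obtained with detergent-stripped virus will be analyzed. PLC/PRF/5 cells release abundant enveloped particles even when ORF3 is missing, so using the stock directly would produce false negatives. As with wild type, it will receive 1% sodium deoxycholate for 2 hours at 37°C, followed by ultrafiltration, a toxicity check and retitration. Since the finding is established for only one strain, we will verify stripping against a mock-treated aliquot, requiring increased buoyant density and dose-dependent neutralization by a known positive serum. Results will not be interpreted as protection against enveloped virus.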